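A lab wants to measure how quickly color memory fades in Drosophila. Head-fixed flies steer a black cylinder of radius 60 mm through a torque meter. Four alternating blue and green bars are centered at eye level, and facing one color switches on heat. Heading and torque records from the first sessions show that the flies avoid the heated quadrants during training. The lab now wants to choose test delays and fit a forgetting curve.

A forgetting curve needs a clear initial memory, so work back through how that score arises.

During training, a fly can escape heat simply by turning whenever it feels hot. With the heat off, it must rely on a learned association with the image. On black, that memory depends on where the image falls on the retina, for unknown reasons. Color memory tends to be strongest about 20° above the eye's equator and can be near zero at or below it. Discrimination changes little with elevation. These flies could therefore distinguish the bars and avoid the heat, yet leave no curve to fit.

The setup follows from the geometry.

1. A point at height h above the eye, on a cylinder of radius R, has elevation arctan(h/R). The required height is therefore h = R × tan(elevation).
2. A bar 20° high centered at +20° spans +10° to +30°. With R = 60 mm, put its edges 10.6 and 34.6 mm above the eye. Make the four bars 40° wide, with centers 90° apart.
3. Raising the head raises the eye's equator in front, so frontal retinal elevation is approximately bar elevation minus upward head pitch. A head glued 20° up cancels the whole adjustment. Measure and level each head under a scaled eyepiece, with the clamp oriented as in the rig.
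4. Pitch barely shifts images at the sides, so tilting heads down cannot fully replace raising the bars.
5. The best angle may differ between strains and rigs. Test separate flies from −20° to +30° in 10° steps, scoring (safe time − punished time)/total time with the heat off.
6. Compare elevations with a Kruskal-Wallis test. Confirm the best in fresh flies, because the highest of six scores is partly luck.

Once immediate memory is clearly above zero, hold that geometry fixed and vary the delay.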